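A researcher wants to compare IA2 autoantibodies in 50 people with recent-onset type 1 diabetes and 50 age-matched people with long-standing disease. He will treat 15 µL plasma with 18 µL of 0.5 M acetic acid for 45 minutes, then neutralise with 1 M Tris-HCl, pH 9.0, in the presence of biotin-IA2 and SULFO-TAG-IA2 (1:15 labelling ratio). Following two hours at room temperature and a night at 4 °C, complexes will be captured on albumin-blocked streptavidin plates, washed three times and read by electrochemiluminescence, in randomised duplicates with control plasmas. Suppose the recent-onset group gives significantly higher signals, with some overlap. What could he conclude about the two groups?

In this bridging assay, one arm of an autoantibody binds biotin-IA2 and the other binds SULFO-TAG-IA2. Streptavidin captures the complex, and the emitted light increases with the amount and binding strength of the antibody. Acid dissociates existing complexes, and neutralisation lets the antibodies bind the labelled antigen.

Could labelling or acid treatment distort the comparison? Either might shift some individual readings relative to a reference assay, but to create the group difference it would have to favour one group's antibodies systematically. IgG generally tolerates brief acidification, and both groups receive identical treatment and antigen, in randomised duplicates with controls. There is little reason to expect such a bias.

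He can conclude that IA2 autoantibody levels are higher, on average, in recent-onset than in age-matched long-standing type 1 diabetes. This fits a decline in autoantibodies as beta-cell antigen is lost, although he has compared groups and has not followed individuals. The overlap means that some long-standing patients have levels as high as some newly diagnosed ones.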